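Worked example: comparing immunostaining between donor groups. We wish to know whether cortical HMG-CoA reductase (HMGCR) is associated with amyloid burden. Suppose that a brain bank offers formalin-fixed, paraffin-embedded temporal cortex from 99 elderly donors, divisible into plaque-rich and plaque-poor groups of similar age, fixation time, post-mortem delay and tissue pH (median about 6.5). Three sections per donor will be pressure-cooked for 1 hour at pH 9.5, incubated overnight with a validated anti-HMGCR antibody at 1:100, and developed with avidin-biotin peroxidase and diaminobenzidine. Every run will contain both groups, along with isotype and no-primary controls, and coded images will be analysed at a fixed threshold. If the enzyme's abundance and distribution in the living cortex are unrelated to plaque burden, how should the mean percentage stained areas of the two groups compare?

If I imagine finding a false difference despite clean controls, I first suspect what happened to the tissue before staining. Terminal acidosis, post-mortem delay and fixation can alter antigen preservation, and neither isotype nor no-primary sections would reveal that. To create a group difference, though, these would have to differ systematically with plaque burden. Delay, pH and fixation time are similar here, and a median pH of 6.5 is ordinary for autopsy brain. I would expect them to add scatter, with any residual imbalance too small to shift the means much.

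I also wonder about the hour of alkaline pressure cooking, which can unmask endogenous biotin that the avidin reagent would then detect. But that signal would appear in the no-primary sections, just as general antibody sticking to plaques should appear with the isotype control. Clean controls would make both unlikely, and having both groups in every run stops differences in development from favouring either at the fixed threshold.

I therefore expect the plaque-rich and plaque-poor groups to have about the same mean percentage stained area, differing only by sampling variation, although individual donors may vary widely.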